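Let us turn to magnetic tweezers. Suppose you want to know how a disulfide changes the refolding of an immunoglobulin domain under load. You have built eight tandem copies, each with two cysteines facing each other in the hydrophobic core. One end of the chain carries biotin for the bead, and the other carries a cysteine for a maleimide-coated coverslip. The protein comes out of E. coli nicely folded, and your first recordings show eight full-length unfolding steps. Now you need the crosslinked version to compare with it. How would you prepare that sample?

Most of us would add hydrogen peroxide and wait, but you could wait for days and still have mostly reduced protein. Peroxide works well on exposed thiols. These are inside a fold that probably shuts it out, so neither their closeness nor the rate constant for free cysteine tells you the yield.

What makes the difference is a copper catalyst. First get rid of all reductants and chelators, especially EDTA, which would tie up the metal. Then add CuCl₂ to 1 mM, together with 0.3% peroxide, and leave it overnight. Keep one aliquot at 4 °C and another at room temperature, because some domains need the warmth. You can hope to convert most of them, though perhaps not all.

Of course, you have now oxidized your anchoring cysteine too. So add TCEP to 20 mM for 30 to 60 minutes on ice. Here burial works in your favor, because the terminal thiol is freed while well-buried bonds survive. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. That also removes the TCEP, which would interfere with your maleimide.

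How do you know it worked? Each residue enclosed by the bond takes about 0.4 nm off the contour length. Calculate that loss, and convert it to extension at your own force with the worm-like chain model. Record treated and untreated molecules, and divide the number of shortened unfolding steps by the total. Keep pulling until all eight domains have opened, since reduced ones can be tougher and missing them flatters your yield. If you ever have a third cysteine in the domain, leave out the delayed steps caused by bond rearrangement.

These conditions rest on only a few titin constructs, and copper with peroxide can harm side chains. Check intact mass and aggregation before you attribute any change in refolding to the disulfide.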